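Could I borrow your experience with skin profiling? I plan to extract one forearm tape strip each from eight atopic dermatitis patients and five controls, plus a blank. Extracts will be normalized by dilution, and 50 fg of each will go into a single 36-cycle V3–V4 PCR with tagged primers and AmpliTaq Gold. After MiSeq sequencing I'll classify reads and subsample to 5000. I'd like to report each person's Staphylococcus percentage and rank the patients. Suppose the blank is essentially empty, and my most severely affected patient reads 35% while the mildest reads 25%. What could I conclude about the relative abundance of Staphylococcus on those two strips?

Your tape, extraction reagents and AmpliTaq Gold can all contribute bacterial DNA, which 36 cycles could reveal. An essentially empty blank taken through the whole process argues against that dominating.

The dilution matters more, because it also sets how many molecules you sample. A staphylococcal genome weighs about 3 fg, so 50 fg holds roughly 10 to 20 bacterial genomes, or perhaps 50 to 100 copies of 16S, even if it is all bacterial. Chance alone then gives a standard deviation of roughly five to six percentage points per sample, and seven to nine on a difference. If 50 fg means total DNA, much will be human, and adsorption to tube walls may remove more, potentially leaving only a handful of templates. Your 5000 reads just recount copies of those few molecules, and the blank cannot reveal this noise.

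You could conclude that Staphylococcus was detected on both strips, but not which has the higher proportion. Repeat PCRs could easily reverse 35% and 25%, so the ranking would be unreliable. I'd measure 16S copies by qPCR and use much less diluted extract, aiming for a few thousand copies per reaction, with separately sequenced PCRs to check agreement. If one strip cannot supply that, collect more material.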